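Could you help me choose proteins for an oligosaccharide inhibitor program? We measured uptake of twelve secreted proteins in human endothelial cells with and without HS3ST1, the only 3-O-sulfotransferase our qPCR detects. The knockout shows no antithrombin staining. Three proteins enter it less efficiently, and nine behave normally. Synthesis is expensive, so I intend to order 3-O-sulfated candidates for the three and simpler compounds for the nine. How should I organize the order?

Data like yours arise when a knockout removes the particular heparan sulfate (HS) motifs that antithrombin recognizes. Staining vanishes even if other 3-O-sulfated structures stay, and those structures can be present without any detectable isoform transcript. Most of the original total may survive. Your nine proteins therefore do not need HS3ST1-dependent, antithrombin-binding HS, but they could still need 3-O-sulfate, and your order could omit their best inhibitors.

Evidence on the size of this remainder is thin, so measure yours before buying.

1. Digest about four million cells per genotype with protease. Add a carbon-13-labeled recovery standard, purify the HS by anion exchange, and desalt it.
2. Add carbon-13-labeled 3-O-sulfated oligosaccharide standards spanning several motifs. Digest with heparin lyases I and II, then add labeled disaccharide standards.
3. Derivatize with 2-aminoacridone and quantify disaccharides and tetrasaccharides by LC-MS/MS. Insist on the tetrasaccharides, because many 3-O-sulfated sites end up there.
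4. Multiply each native-to-standard peak area ratio by the amount of standard. Compare each 3-O-sulfated species and their sum between genotypes, checking recovery and any shifts in N-, 2-O- and 6-O-sulfation.

For the nine, mark only the structures that disappeared as dispensable. Surviving structures and those outside the panel remain candidates.

Next, use heparinase to find which proteins need HS for uptake at all. For those, place a small order of oligosaccharide pairs differing only by a 3-O-sulfate, including surviving motifs, and compare them in binding and uptake competition. Let those preferences guide the large order, remembering that extra charge alone could explain them.

For the other three, test rescue with active and catalytically inactive HS3ST1. Restoration by the active enzyme alone shows that its products contribute, whatever else remains on the cells.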